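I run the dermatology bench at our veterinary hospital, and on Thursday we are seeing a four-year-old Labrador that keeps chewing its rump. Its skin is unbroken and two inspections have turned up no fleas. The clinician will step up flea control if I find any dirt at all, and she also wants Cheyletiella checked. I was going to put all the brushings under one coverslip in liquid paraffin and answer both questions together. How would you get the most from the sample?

I would give half of it to wet blotting paper. In dogs, a slide alone can miss something like half of the detectable positives, mainly those with a particle or two. That estimate is rough, but blood spreading across paper is easier to notice than a crumb in oil.

Rub the Labrador's whole body vigorously with your fingertips over a clean table. Discard the hair and any bloody crusts, and make two piles before adding liquid. Scatter the first on white blotting paper with three drops of water. During its ten minutes of drying, mount the second in paraffin. Search the full coverslip in rows at ×40 total, with moderate light and the condenser low, for mites, eggs and dark red, comma-shaped or round particles. Then tap the paper's underside and look for reddish halos.

Tell the clinician that dirt is present if you find one halo or one typical particle. If the halo is your only evidence, recheck for chewed, bleeding skin. Brush again if you find no mites and she still suspects them.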